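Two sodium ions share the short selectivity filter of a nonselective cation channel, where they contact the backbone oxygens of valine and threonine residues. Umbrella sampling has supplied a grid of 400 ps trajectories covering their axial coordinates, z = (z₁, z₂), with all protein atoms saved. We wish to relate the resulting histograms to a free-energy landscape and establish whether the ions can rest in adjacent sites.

Side-chain rotamers s can reposition coordinating oxygens without touching sodium, so equilibrium gives P(z) = Σₛ pₛP(z|s), with populations pₛ. When flips are rare, each window's rotamer weights instead reflect its history. Pooling windows can then remove a genuine minimum.

Fixing s eliminates those weights. Therefore, identify slow torsions in the trajectories, restrain each rotamer across the whole grid, and obtain Wₛ(z) = −kT ln P(z|s) + Cₛ by separate WHAM analyses. The constants Cₛ are unrelated, so next compute torsional free-energy profiles at each fixed occupancy to learn which rotamer prevails there.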